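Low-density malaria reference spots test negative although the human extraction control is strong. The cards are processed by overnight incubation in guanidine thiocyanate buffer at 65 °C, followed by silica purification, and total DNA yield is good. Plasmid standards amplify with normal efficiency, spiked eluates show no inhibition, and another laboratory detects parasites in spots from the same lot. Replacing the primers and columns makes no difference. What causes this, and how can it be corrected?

The likeliest cause is loss of parasite DNA during the overnight incubation at 65 °C. Prolonged heating in guanidine thiocyanate can make scarce parasite DNA undetectable, even with short targets, while human DNA recovery improves. The mechanism is unknown. Total yield is mostly human DNA, while plasmids and eluate spikes bypass extraction, so those checks still pass.

To confirm, extract at least three reference spots each after one hour, two hours and overnight. Run duplicate reactions and judge by parasite Ct.

- If short lysis restores the signal, adopt one hour for short qPCR targets, or two for long amplicons such as kelch13, and purify immediately. If you can't finish that day, leave the spots dry and start next morning.
- If nothing helps, check the buffer, which can also lose parasite DNA selectively. Aim for 3 M guanidine thiocyanate with 16.7% isopropanol at pH 6.0 to 6.5. If the assay uses reverse transcriptase, check the enzyme with known positive RNA. Swap eluates with the other laboratory to separate extraction from assay failure.

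Ask that laboratory about its target and blood input too. If it detects 18S rRNA, which is far more abundant than its genes, a DNA-only assay may be unable to match its sensitivity without adding reverse transcription or using a higher-copy target such as varATS for falciparum.

Include a low-density whole-parasite spot and a blank in every batch, and distrust the negatives whenever that spot fails, however strong the human control. Retest earlier negatives from fresh punches, since the existing eluates can't be rescued.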